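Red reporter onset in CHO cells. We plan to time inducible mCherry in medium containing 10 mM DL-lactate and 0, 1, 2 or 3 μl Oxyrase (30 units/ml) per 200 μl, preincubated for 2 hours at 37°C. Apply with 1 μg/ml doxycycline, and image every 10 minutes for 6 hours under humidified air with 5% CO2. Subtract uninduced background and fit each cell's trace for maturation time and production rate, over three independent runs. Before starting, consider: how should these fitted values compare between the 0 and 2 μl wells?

Your mCherry has to be transcribed, translated, folded and then oxidized before you see it, so a shortage of oxygen leaves more of it waiting in a dark pool. The first question is whether Oxyrase can keep oxygen low under air. Two microlitres gives 0.3 units/ml, which nominally removes roughly 0.3% of air saturation per second. Against diffusion, that lets oxygen penetrate roughly 1 to 2 mm, whereas 200 μl in a 96-well plate is about 6 mm deep. Even with considerably lower activity in medium, the cells should see reduced oxygen. Oxygen picked up during pipetting should clear within minutes to tens of minutes, before much reporter is made.

The lactate could also run out. Your 2 μmol can reduce about 1 μmol of oxygen, against a rough influx of 0.1 μmol per hour into a still well. That is a modest margin, but it should cover the run, helped by lactate from the cells. Shaking or a much shallower layer would erode it, and would show as a late surge of red.

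Low oxygen might also reduce protein production. However, respiration has a very high oxygen affinity, CHO cells can draw on glycolysis, and the exposure lasts only six hours, so chromophore oxidation should slow before synthesis falls greatly. A uniform drop in synthesis would also just scale the trace down, whereas slower maturation lengthens its initial bend. The two become hard to separate only if a trace never approaches its linear rise, in which case you should treat the maturation time as a lower bound and not trust the fitted production rate.

I would expect the 2 μl wells to turn red later and give a longer fitted maturation time than the 0 μl wells, with production rates broadly similar. The size of the delay depends on the oxygen level reached, so keep the wells still and their depths equal.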